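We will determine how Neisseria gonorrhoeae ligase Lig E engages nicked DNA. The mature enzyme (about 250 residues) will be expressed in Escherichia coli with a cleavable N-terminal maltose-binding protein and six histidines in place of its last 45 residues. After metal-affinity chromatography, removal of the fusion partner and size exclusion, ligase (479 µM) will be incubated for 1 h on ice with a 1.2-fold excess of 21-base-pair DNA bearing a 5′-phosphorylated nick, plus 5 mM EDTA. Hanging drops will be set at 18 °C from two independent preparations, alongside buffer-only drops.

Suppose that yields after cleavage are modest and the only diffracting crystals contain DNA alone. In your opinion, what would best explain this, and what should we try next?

The part I would look at first is the construct boundary. Lig E is a minimal ligase, consisting of an adenylation domain followed by a small OB-fold domain, without the large additional DNA-binding modules of many other ligases. It relies on both domains to grip the duplex around the nick. The OB domain is only roughly 80 residues long, so replacing the last 45 with histidines removes about half of it, including strands of its β-barrel. This would be harmless only if those residues were a disordered tail, which is very unlikely in so compact an enzyme.

That would account for both observations. Maltose-binding protein can keep a partly misfolded passenger soluble, with losses appearing after cleavage. The surviving protein could have a folded adenylation domain and pass through size exclusion, yet bind nicked DNA poorly. Meanwhile, the duplex, at about 575 µM before mixing with reservoir, is free to crystallize alone. Independent preparations would share this defect, and buffer-only drops cannot reveal it.

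EDTA is a less convincing culprit. Ligases need divalent metal for catalysis, but the adenylated enzyme can generally recognize a nick without it, so chelation is a reasonable way to prevent sealing. The 20% DNA excess is also ordinary. DNA sometimes crystallizes out of a sound complex, but that would not explain the modest yield after cleavage.

The likeliest explanation is therefore that the truncation has disrupted the OB domain and prevented a stable complex. I would restore the complete mature sequence through its native C-terminus, omit only the signal peptide, and move the histidines to the cleavable N-terminal fusion. Before screening again, compare both constructs for thermal stability, nick sealing with magnesium and ATP, and DNA binding in EDTA, and check adenylation by intact mass. Then set drops with the verified complex, alongside DNA-only drops.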